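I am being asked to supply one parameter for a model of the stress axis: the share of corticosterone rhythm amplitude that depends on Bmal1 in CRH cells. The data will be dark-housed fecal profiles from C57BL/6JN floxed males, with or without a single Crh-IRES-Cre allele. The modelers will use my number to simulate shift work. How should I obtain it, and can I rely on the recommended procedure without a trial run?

I want one minus the ratio of knockout to control amplitude, using amplitudes found separately for each mouse and day. That only works with real knockouts. One Cre copy leaves BMAL1 in paraventricular CRH neurons, so I could hand over a misleading zero. Two copies remove it and roughly halve the amplitude in darkness.

I can rely on colchicine to reveal CRH cell bodies, given at 1 µl per side and 1 µg/µl into the lateral ventricles 24 hours before perfusion. Perfusing at CT 6 works too, as does collecting feces every four hours for three days after habituation and a day of darkness.

The copy number needs a trial, because results differ between labs. I'll genotype both Crh alleles and co-stain CRH and BMAL1 in floxed males with zero, one and two copies. I must also test homozygous Cre-only mice, whose apparently normal rhythms rest on little evidence.

If one copy deletes well, I'll keep it. If only two do, I'll use two, with those controls as my denominator. If the controls are abnormal or neither dose deletes, I'll change strategy before supplying a number.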